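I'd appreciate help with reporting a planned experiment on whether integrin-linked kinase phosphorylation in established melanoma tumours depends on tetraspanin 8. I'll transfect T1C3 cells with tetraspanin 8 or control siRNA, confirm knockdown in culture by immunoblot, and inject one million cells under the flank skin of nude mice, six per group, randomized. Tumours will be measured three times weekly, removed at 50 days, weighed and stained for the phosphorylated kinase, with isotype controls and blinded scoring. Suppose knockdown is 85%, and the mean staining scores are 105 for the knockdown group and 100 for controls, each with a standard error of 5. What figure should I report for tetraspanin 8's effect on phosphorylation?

Let's start with the arithmetic. We have a difference of 5 score units, with a standard error of √(25 + 25), or about 7. That gives a 5% increase, with a 95% confidence interval of roughly −11% to +21% of the control mean.

Now we ask whether the groups still differ in tetraspanin 8 when we stain them. The 85% knockdown was measured in culture, and transfected siRNA is degraded and diluted as cells divide. Silencing typically lasts about a week in proliferating cells, perhaps two. For our comparison to work, it would have to persist for 50 days, through the many divisions that build a tumour. We should instead expect the protein to have recovered weeks before harvest.

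Could phosphorylation retain a memory of the early knockdown? Phosphates turn over in minutes to hours, so it mainly reflects conditions near excision. An early effect on engraftment might persist in tumour size, but that answers a different question. Isotype controls and blinding cannot reveal the lost knockdown.

So we should report no figure for tetraspanin 8's effect on phosphorylation. We can say only that transient silencing before injection left no detectable staining difference at day 50, which we would expect whether or not the dependence exists. To test it, we should use inducible shRNA or CRISPR interference, switched on once tumours are established, and confirm tetraspanin 8 loss in the same tumours we score for the phosphorylated kinase.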